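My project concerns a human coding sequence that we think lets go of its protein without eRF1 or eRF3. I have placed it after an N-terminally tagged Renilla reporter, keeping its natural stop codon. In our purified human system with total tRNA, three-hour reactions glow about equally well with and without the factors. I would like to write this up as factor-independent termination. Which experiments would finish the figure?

First test an ordinary stop codon in the same mixture, and compare product sizes. Even ordinary reporters can stay bright without release factors, seemingly because ribosomes misread the stop and produce extended, functional enzyme.

For both constructs, predict extensions to the next in-frame stop and the message end at 0.11 kDa per codon, and make sure your gel can distinguish them. Translate each with and without release factors, adding a control lacking eEF2. Take luminescence and an anti-tag blot from every sample, and inspect each lane from top to bottom.

Run RNase A-treated and untreated portions on a neutral-pH gel beside a known stalling construct. Persistent upshifts point to extension, and sensitive ones point to peptidyl-tRNA. Confirm the ordinary-stop shift with another protein, and probe your cell-derived components for both factors down to about 2% of the working dose.

Independence becomes plausible only if the ordinary stop gives longer products while your candidate still gives normally sized, tRNA-free protein. Other groups' experience with readthrough varies, so you must demonstrate that control yourself.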